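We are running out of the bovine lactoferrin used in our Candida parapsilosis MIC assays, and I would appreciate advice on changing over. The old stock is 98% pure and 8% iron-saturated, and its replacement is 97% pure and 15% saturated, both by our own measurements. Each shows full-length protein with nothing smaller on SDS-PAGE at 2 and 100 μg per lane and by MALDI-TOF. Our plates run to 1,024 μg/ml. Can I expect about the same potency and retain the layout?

Yes, that is a reasonable expectation. Iron-binding capacity becomes a poor guide when one preparation is rich in lactoferrin fragments and the other is largely intact, because their potencies can then differ by an order of magnitude. Your heavily loaded lanes and mass spectra show that both stocks are intact, so the ordinary comparison applies.

Multiply purity by the fraction of vacant sites. The old stock gives 0.98 × 0.92, or about 0.90, and the replacement gives 0.97 × 0.85, or about 0.82. You would need roughly 10% more of the replacement to bind the same amount of iron, which is well below what a doubling dilution series can resolve.

Prepare both at the same measured protein concentration and do your routine changeover run, with a shared inoculum, medium and reading time, plus growth and sterility controls. Keep the present top concentration, since intact lactoferrin tends to have high MICs. Accept the new stock if the two agree within one dilution. There is no need to prepare additional iron treatments or size fractions.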